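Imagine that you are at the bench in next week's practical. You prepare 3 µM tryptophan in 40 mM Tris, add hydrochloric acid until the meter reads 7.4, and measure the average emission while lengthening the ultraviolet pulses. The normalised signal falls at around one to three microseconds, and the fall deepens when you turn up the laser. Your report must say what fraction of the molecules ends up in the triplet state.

When would that fall understate the triplet? It would in acid with little or no buffer, where slow, light-driven proton transfer seems to brighten tryptophan over the same few microseconds. But look at your recipe. The solution is near neutral and holds 40 mM Tris, so protons exchange quickly and you can read the curve in the ordinary way. Fit it with a triplet, allowing for the radical and a slower dark state at longer times. The amplitude of the microsecond component is the triplet fraction to report at each power.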